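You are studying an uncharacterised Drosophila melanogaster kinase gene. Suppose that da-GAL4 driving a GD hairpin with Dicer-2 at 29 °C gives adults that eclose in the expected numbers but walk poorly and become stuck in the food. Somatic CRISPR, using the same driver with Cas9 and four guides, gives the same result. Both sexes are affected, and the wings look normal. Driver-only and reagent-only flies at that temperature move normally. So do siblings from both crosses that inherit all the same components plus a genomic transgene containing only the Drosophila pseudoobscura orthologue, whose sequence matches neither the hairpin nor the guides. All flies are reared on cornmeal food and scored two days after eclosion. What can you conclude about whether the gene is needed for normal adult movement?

Two methods produce the same walking defect, one by depleting the transcript and the other by mutating the gene. Adults eclose in the expected numbers, so the affected flies are unlikely to be an odd surviving minority. The straightforward reading is that the kinase is needed for normal movement.

For that reading to fail, the most plausible culprit would be something the two experiments share, such as the burden of ubiquitous GAL4 driving Dicer-2 or Cas9 at 29 °C. Driver-only and reagent-only controls would not fully reveal that burden. However, the rescued siblings carry all the same components at the same temperature and walk normally. Their genomic transgene should add no UAS sites to dilute GAL4, and it matches neither hairpin nor guides, so it should not act as a decoy. That explanation therefore has very little room.

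Off-target effects would require unrelated reagents to cause the same defect and the orthologue to correct both. Damage to a neighbouring gene from Cas9 cutting fails for a similar reason, because the transgene supplies only the kinase. Sibling comparisons in two crosses also make genetic background an improbable cause.

Sticky food could impair otherwise healthy flies, but the controls and rescued animals live on the same cornmeal and are scored at the same age. Becoming stuck is more reasonably a consequence of poor movement. Normal wings argue against a gross expansion defect, and involvement of both sexes gives no hint of a sex-linked artefact.

I conclude, with high confidence, that this gene is required for normal adult movement under the conditions tested, and that the pseudoobscura orthologue can supply the function. No further control is needed for that claim. Because the driver acts broadly and throughout development, the result does not identify the responsible tissue, separate a developmental requirement from an ongoing adult one, or show that catalytic activity is what matters.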